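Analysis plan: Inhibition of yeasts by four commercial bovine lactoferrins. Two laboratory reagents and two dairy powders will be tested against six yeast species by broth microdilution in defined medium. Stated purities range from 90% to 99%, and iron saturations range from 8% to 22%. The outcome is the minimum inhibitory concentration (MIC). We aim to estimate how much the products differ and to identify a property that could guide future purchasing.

The main predictor will be fragment content, assessed by SDS-PAGE at 2 and 100 μg per lane and confirmed by MALDI-TOF. Free binding capacity is insufficient, because intact protein can remain roughly 16-fold less potent than fragment-rich powder despite holding less iron.

Every product will be tested untreated, depleted and loaded. Depletion will use one day of dialysis against pH 3 citrate and one against water. Loading will use ferric nitrilotriacetate at two irons per protein, followed by dialysis. Doses will reflect remeasured protein, and ICP-MS will verify iron status. All portions will run concurrently up to 1,024 μg/ml.

For each species, the primary contrast will be the MIC ratio between depleted products, which estimates the source effect. Ratios within products will estimate the iron effect. Off-scale MICs will be reported as bounds, and single twofold differences as inconclusive.

Activity that withstands dialysis but is abolished by loading will not be attributed solely to sequestration, since fragments may be retained and loading hinders proteolysis. Evidence for the fragment explanation is limited, so any causal claim will require testing size fractions.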